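Can a compound be gone while its signal remains? The nitric oxide donor S-nitrosoglutathione breaks down quickly when given a thiol and enough selenite. Yet its ultraviolet reading rebounds, because later products absorb there too, and a finished reaction appears to have stalled.

A reporter can even seem present in cells that never had it. The fluorescent drug trans-Ned 19 can add light to a cytometer's green channel, yielding reproducible false positives that increase with dose. Both errors come from equating a wavelength with a substance.

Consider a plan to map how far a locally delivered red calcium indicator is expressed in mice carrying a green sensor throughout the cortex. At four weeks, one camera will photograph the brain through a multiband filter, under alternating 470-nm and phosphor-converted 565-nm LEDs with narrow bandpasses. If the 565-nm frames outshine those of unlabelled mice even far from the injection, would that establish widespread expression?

Distant cortex resembles the drug-treated negative cells: it may lack the target, but it holds another fluorophore that the control lacks. Like the reaction products, that green sensor could supply signal where no target exists, exaggerating the spread.

Its excitation would come from the 565-nm LED's lesser peak near 425 nm, which narrow filters do not always stop. Whereas the cytometrist adjusts thresholds, the imager can remove the cause. Mount a 450-nm longpass in that excitation path, and photograph a green-only mouse with and without it. Darkening beyond the filter's ordinary loss identifies the leak. Draw expression boundaries only from images taken with the longpass in place.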